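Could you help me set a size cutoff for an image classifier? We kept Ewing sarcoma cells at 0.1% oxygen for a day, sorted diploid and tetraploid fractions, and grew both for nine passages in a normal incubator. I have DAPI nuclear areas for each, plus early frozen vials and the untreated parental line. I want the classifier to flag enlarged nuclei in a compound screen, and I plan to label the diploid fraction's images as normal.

Most people would first put the cutoff at the upper edge of that diploid fraction. But those cells went through hypoxia too. Exposed diploids can look normal at sorting, then develop nuclei resembling those of their tetraploid siblings over later passages, while never-hypoxic diploids stay unchanged. Your classifier could learn that enlarged nuclei are normal.

The essential change is to take your normal examples from never-exposed cells of the same passage.

1. Sort diploids and tetraploids from the untreated line, giving you four fractions in all. Use a cell cycle reporter, since diploid G2/M cells and tetraploid G1 cells contain equal amounts of DNA.
2. Image the fractions and the parental line after sorting, every few passages, and at passage nine. Thaw your early vials to recover what you can of the exposed cells' history.
3. Convert each area to log2(area / reference median), where the reference is the unexposed diploids at that passage. Doubled volume at constant shape gives about 1.6 times the area, or a score near 0.67.
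4. Plot every group in bins chosen from the pooled scores, keeping the large nuclei. Set your cutoff at the reference's 95th percentile, and report each group's median ratio and proportion above it. By construction, about 5% of reference nuclei will be flagged.
5. Confirm that the reference holds steady. If the exposed fractions overlap at passage nine, consult the early images to see which moved before blaming the sorter.
6. Verify ploidy by DNA cytometry, review the initial purity, and repeat the sort independently. A few stray tetraploids taking over could produce the same picture.

The evidence for this delayed enlargement is limited to nuclear areas in one line, so let your time course show whether it happens in yours. Assign training labels only after that check, and recheck the cells at the passage you screen.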